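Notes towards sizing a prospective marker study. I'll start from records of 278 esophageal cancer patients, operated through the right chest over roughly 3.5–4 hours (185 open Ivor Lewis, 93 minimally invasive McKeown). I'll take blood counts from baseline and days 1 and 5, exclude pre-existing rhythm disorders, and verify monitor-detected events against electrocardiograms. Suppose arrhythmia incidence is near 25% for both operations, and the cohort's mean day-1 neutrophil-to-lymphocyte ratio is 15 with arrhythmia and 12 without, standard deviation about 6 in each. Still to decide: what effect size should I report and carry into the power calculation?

Let's start with a difference of 3 and a standard deviation of 6, giving a standardised difference of 0.5 from about 70 patients with arrhythmia and 208 without. Now imagine the prospective study finds nothing, although our exclusions and electrocardiogram checks were sound. Where could we have gone wrong?

We might first suspect pooling, since open surgery could raise the ratio more. To manufacture our difference, though, open cases would have to be overrepresented among the arrhythmias. With incidence near 25% after both operations, each outcome group is about two thirds open, so any surgical shift cancels. It can widen the spread, but even a three-point gap between operations would account for only about 6% of the variance.

Next we might suspect timing, because an electrocardiogram confirms the rhythm without establishing that the blood was drawn first. Early events would have to carry much of the difference to undo it. Arrhythmias after esophagectomy usually peak around days 2 to 3, so that is unlikely, and we can check the timestamps if we intend to claim prediction.

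Finally, we could simply have drawn a lucky estimate. Our standard error is about 0.14, giving a 95% interval of roughly 0.23 to 0.77. That argues for some recruitment margin, but gives us no reason to think the estimate is biased.

So we report a mean difference of 3 (95% interval roughly 1.4 to 4.6), with Cohen's d of 0.5, and carry that pooled value into the calculation. With 25% incidence and two-sided alpha of 0.05, we need about 170 evaluable patients for 80% power, or 228 for 90%. Recruiting about 265 would preserve 80% power if the true effect were 0.4. This sizes a study of association, and implies only modest individual discrimination, with an area under the ROC curve of roughly 0.64.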